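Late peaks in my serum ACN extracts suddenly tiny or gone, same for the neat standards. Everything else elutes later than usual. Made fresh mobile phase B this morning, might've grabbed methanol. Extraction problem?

Probably not. Your neat standards never went through the extraction, so methanol in B is the best bet. It is a weaker eluent than acetonitrile on reversed phase, so everything comes out later, and the most hydrophobic compounds miss the end of the gradient or your acquisition windows.

The quickest check is to overlay today's pressure trace on an old one. Methanol and water give a much higher hump in the middle of the gradient. Look at the solvent bottle you used, too.

- If the pressure is clearly higher, it's almost certainly methanol. Remake B in a clean bottle with acetonitrile and your usual additive.
- If the trace is only modestly different, B may contain too much water, or the bottles or lines may be mixed up. Fresh B and tracing the lines will cover both.
- If the pressure is low or ragged, suspect air in the B line from the bottle change, or a sticking check valve. Purge B and look for leaks. If ripple persists, flush that channel with isopropanol with the column off.

Whichever it is, purge the B line for about five minutes, since the degasser holds old solvent. Then wash the column at 95% B for about 20 column volumes to remove whatever was left behind, and equilibrate for ten at starting conditions. Run a blank followed by a neat standard. Stray peaks in that first blank are probably your missing compounds, so repeat it until clean.

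If retention and areas are back to normal, reinject everything run since the change. Keep the extracts capped and cold meanwhile, and there should be no need to re-extract.

If retention is still late, check the flow rate, gradient programme and column temperature, then test the pump's proportioning. If retention recovers but the late peaks stay small, try a fresh standard in full scan to separate a degraded or adsorbed standard from a source problem.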